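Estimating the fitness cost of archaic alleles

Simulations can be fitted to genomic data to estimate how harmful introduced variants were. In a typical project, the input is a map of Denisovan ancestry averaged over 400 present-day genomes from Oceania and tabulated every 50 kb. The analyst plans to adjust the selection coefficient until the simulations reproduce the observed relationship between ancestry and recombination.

The 50 kb spacing is far finer than such ancient, sparse ancestry is likely to support. Expect callers to correspond well only beyond several megabases. At finer scales, readier detection in low-recombination regions can make the relationship negative, and the fitted coefficient would absorb that error. Before fitting, obtain maps from multiple callers and posterior thresholds, apply Haar wavelets, and correlate the maps scale by scale, since no general cutoff is established. Transform the simulations identically, fit only the reproducible scales, and report the spread of estimates across maps.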